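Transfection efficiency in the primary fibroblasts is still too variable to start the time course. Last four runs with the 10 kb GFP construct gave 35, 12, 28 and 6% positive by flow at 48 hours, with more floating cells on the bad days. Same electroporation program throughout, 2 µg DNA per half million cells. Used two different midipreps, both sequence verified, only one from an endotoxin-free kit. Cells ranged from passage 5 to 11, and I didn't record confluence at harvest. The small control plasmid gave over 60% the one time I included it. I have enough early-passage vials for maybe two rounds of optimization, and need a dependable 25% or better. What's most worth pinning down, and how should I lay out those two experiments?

Pin down the DNA prep first, then cell condition. The extra floaters fit endotoxin toxicity or unhealthy cells, so check whether the bad runs shared a prep.

In round one, use one early-passage culture, split two days earlier and harvested at 70 to 80% confluence. Compare both preps at 2 µg, the endotoxin-free prep at 1 and 4 µg, the small control and a no-DNA pulse, in duplicate. Keep DNA below 10% of the volume and transfer cells promptly into warm medium. Score viable GFP-positive yield alongside percentage.

In round two, repeat the winner on three separate days, fixing confluence and staying below about passage 8. If round one misses 25%, first compare two other programs, since large plasmids often need different settings. If that fails, sort GFP-positive cells or use lentivirus.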